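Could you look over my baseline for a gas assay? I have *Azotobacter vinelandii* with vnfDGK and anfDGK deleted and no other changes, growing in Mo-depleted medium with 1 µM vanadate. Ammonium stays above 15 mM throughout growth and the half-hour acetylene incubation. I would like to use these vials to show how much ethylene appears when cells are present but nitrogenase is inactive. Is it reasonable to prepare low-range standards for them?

Yes, prepare the low range. This genotype makes a poor negative control after ammonium is removed from Mo-depleted, vanadate-containing medium. It then accumulates NifDK, which may pick up the vanadium cofactor, and its ethylene output can reach the parent's. Your cells have plentiful ammonium throughout and normal regulation, so nitrogenase synthesis stays repressed.

Run triplicate cultures beside medium-only vials, using the same batch of acetylene, and sample at the start and at thirty minutes. Expect little beyond the ethylene already in the gas, and use that as your baseline.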